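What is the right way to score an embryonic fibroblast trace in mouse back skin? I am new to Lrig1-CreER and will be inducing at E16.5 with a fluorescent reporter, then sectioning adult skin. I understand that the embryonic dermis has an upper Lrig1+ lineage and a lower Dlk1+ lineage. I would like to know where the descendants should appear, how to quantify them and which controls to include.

Measure your labelling efficiency in a pilot litter, and expect label below the upper dermis if it is high. The two-lineage model makes reticular dermis look like a built-in negative control, but that assumption misses an entire labelled layer. A sensitive tdTomato reporter with 25 μg/g tamoxifen can give efficient induction, though you cannot infer efficiency from dose alone.

**Predict the pattern.** At low efficiency, you will mostly see arrector pili and dermal papilla. At high efficiency, both are positive along with papillary dermis, labelled cells build up in the dermal sheath, and reticular dermis contains labelled fibroblasts. The adipocyte layer stays mostly dark, apart from occasional Sca1+ cells. It is not known whether weakly expressing cells recombine or cells mix later.

**Count by compartment.** Within each animal and compartment, the labelled fraction equals reporter-positive PDGFRα+ cells divided by all PDGFRα+ cells. Do not pool the sheath with fibroblasts between follicles, or mature adipocytes with neighbouring stroma. Reticular signal is no reason to drop a mouse. To find out whether the line leaks, examine uninduced animals.

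**Identify the deep cells.** Choose Sca1 for your adults, because Dlk1 protein will no longer be detectable. Beware of CD26, which picks out papillary fibroblasts in neonates but most reticular ones later. Collect at a consistent hair cycle stage, since few fibroblasts express Lrig1 in telogen and close to half do in anagen.

**Control your interpretation.** If your argument requires distinct lineages, induce Dlk1-CreER at E16.5 in parallel. Its descendants should be confined to lower dermis in adult telogen. If you apply a treatment, deep Lrig1-traced cells alone prove neither migration nor fate change, so compare against a vehicle group induced identically.

This guidance draws mainly on modest numbers of adult mice, and doses have not been systematically compared. Quantify reticular labelling yourself, especially in younger or perturbed skin.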